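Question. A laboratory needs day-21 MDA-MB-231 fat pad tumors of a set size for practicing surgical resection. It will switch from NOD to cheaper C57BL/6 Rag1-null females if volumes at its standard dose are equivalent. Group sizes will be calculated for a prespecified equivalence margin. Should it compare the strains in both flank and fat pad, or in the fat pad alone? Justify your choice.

Model answer. One might fear mistaking a noisy result for equivalence, but the experiment is sized to test a stated margin.

Comparing hosts in one tissue can conceal differences that appear in another. With this line, NOD and C57BL/6 can match in the fat pad although NOD grows larger flank tumors. This causes error when the match is exported to another site or taken to mean that background is unimportant.

The strains may well differ in the flank here too. However, the laboratory needs only a given tumor size in the fat pad, at the very dose and time being tested. Whether flank growth proved equal or very unequal, the purchasing decision would be the same, so those animals would be wasted.

It should use the fat pad alone, and switch if the confidence interval for the day-21 volume ratio falls within its margin.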